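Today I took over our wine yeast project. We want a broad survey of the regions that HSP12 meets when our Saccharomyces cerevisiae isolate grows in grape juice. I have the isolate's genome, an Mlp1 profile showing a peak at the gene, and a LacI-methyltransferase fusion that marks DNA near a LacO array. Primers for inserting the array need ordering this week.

I am tempted to aim beside the gene, but that would pin the enzyme at a pore, probably limiting what it can touch. Inside roughly 3 kb, I could lose most distant contacts, perhaps over nine-tenths, and still see healthy local methylation. I will order primers for a site 7–9 kb away, after checking that no other Mlp1 peak lies nearer. That distance is not established for this isolate, so I will build a close insertion for comparison. A low count from that one alone won't mean HSP12 has few partners.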